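Dear student,

A plant biologist would naturally assume that a PCR product of the spliced size comes from spliced RNA. With the bZIP60 message, however, entirely unspliced template can yield a little of that product, probably because hairpins disturb the copying. A tube without template reveals nothing, so one amplifies unspliced material and subtracts its signal.

The wider point is that a method of detection can manufacture the very change it is supposed to report. That brings me to your proposal.

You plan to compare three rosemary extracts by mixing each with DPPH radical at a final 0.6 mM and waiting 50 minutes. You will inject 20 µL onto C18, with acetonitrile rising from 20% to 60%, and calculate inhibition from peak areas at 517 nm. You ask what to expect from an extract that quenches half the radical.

Your radical, like that template, is processed before it is seen, and susceptible molecules may come out of processing in another form. Your column stands where the PCR stood, and reduced DPPH-H is your false spliced product. Expect well over 50% inhibition. If the run took a fixed 0.25 mM from each injection, control and sample would read as 0.35 and 0.05 mM, suggesting about 86%. You might even lose both peaks, and then no background subtraction could help.

It is a known property of water-rich gradients that they reduce DPPH, sometimes wiping out a 1 mM injection. Please run the radical by itself at 0.5 to 3 mM, keeping your gradient and injection volume. Follow the ratio of its area at 517 nm to that of DPPH-H at 330 nm, and work on the plateau, which may begin around 2 mM. I would start at 2.5 mM, made from five volumes of 3 mM DPPH and one of extract.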